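Growing wheat in sand and perlite on very little zinc is meant to rescue seed from mutants that can't hold surplus zinc in their stem nodes. Ordinary compost already contains enough to sterilise them, so comparing compost with and without extra zinc gives no grain either way, however many pots are sown.

I also read about a shortened DNA-unwinding enzyme that works without added ATP. It probably carries nucleotide through purification and overnight dialysis, so it only seems independent of fuel. In both cases, the condition labelled zero needn't be zero.

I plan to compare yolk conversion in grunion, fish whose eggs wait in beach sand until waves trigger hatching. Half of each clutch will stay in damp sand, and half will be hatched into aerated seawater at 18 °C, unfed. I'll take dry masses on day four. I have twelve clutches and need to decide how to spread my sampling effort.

My zero is also just something I won't add. If the environment makes up the omission, replication only sharpens a biased estimate. Seawater corresponds to the compost, and anything edible in it to the zinc or nucleotide. Only the hatchlings could swallow it, which would inflate their apparent efficiency. Unlike the enzyme, they can't be cleaned up afterwards, since emptying a gut leaves any tissue built from food.

Frog larvae in apparently clean water can fill their guts and produce feces within two days, while siblings on land stay packed with yolk. That evidence is qualitative, and for grunion it's only a suspicion. So I'll spend two clutches on a pilot, examining both groups at hatching and twice daily, scoring yolk, foreign gut contents and feces separately. I'll schedule the other ten before ingestion begins, and inspect their guts too before attributing any size difference to faster or more efficient yolk use.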